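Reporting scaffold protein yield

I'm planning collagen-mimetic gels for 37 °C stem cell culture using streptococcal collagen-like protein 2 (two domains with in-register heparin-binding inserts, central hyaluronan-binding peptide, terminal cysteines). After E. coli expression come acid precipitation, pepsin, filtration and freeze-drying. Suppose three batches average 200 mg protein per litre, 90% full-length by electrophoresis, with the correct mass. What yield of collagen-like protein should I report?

The arithmetic gives me 200 mg per litre times 0.90, or 180 mg per litre. If that proved misleading despite a clean gel and the correct mass, what would I have missed? Denaturing electrophoresis and mass spectrometry identify the chain without showing whether it forms a triple helix. The inserts, particularly the central hyaluronan-binding peptide, could conceivably disrupt folding and leave me counting chains that aren't collagen-like.

Working backwards, though, I reach the pepsin step. Pepsin attacks accessible, unfolded chains while largely sparing triple helix. If the domains had failed to fold, I would expect fragments and poor recovery. If the central insert formed a vulnerable loop, I would expect roughly half-length products. For the yield to be substantially wrong, a large share of unfolded protein would have to survive digestion intact in all three batches. That seems unlikely when the same process has cleared most host protein, so the purification itself gives me good evidence of folding.

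That evidence applies at the digestion temperature, which leaves the possibility of melting in culture. The parent Scl2 helix melts at roughly 35–38 °C, and inserts and cross-linking can shift its stability, so I can't assume it will be fully helical at 37 °C. A circular dichroism melt at neutral pH would show how much margin the protein has. This bears on how I would describe the eventual gel, but it doesn't change how much protein was recovered.

I would report approximately 180 mg of full-length, pepsin-resistant collagen-like protein per litre of culture, stating that it comes from a three-batch mean of 200 mg/L total protein at 90% electrophoretic purity, with identity confirmed by mass.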